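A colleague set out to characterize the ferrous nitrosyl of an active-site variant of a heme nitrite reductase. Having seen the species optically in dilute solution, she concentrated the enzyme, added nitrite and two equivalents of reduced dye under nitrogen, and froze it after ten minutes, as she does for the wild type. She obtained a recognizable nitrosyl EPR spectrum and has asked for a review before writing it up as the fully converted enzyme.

A spectrum like this records the balance between nitrosyl formation and NO loss at the moment of freezing. In dilute solution, abundant reductant replaces whatever decays. In a concentrated sample, turnover consumes the small supply, so a leaky variant may reach only a third to a half of full occupancy while its line shape looks perfectly normal.

The wild-type schedule is also unsafe to borrow. Variants can need over an hour, probably because an unfavorable reduction is pulled along by slow dissociation of the proximal ligand. The completed fraction of that phase is 1 − 2^(−t/t½), so a half-life of half an hour would leave it about one fifth complete at ten minutes.

She should repeat the preparation, above all adding excess NO to reverse the loss and allowing enough time.

1. Dissolve the NO donor diethylamine NONOate at 20 mM in anaerobic dilute NaOH, at pH 11 or above. Neutralization releases the NO.
2. Rehearse the ratios below with 10 µM enzyme in a capped 1 mm cuvette. Note when the rise at 375–380 nm and fall near 410 nm finish after donor addition. Dye oxidation is a poor guide because it also reflects turnover.
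3. Combine 60 µM enzyme, 2 mM nitrite and 120 µM electrochemically reduced indigo tetrasulfonate in anaerobic 50 mM HEPES, pH 7. After 30 minutes, freeze a control.
4. Bring the remainder to 1.8 mM donor, accounting for dilution. Cap it for 60 minutes, or the rehearsed time, and freeze anaerobically.
5. Double-integrate both spectra against Cu-EDTA near 100 K under nonsaturating conditions. The donor should raise intensity with little change in shape.
6. Look for the five-coordinate triplet at g = 2.01 and broad feature near 2.07, and simulate any six-coordinate contribution.

These are working conditions with limited support, so her own spin count must justify claiming full conversion. She should also state that the product may be off the catalytic pathway.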